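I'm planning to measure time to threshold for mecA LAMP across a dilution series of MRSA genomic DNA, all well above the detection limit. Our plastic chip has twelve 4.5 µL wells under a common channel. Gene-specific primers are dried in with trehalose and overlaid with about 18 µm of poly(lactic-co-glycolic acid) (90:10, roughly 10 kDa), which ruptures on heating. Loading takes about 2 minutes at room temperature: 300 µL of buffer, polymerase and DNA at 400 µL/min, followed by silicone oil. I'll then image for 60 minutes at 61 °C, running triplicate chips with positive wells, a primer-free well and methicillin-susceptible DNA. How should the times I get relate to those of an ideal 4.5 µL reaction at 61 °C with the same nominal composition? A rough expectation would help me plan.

Once the primers have dissolved, each oil-sealed well is essentially an ordinary 4.5 µL LAMP reaction, so the main differences arise at the start.

Could primers escape during loading, leaving some wells depleted and contaminating others? The aqueous flow lasts only 45 seconds, and the oil has isolated the wells by about 2 minutes. At room temperature this PLGA is glassy and water-insoluble. It begins to take up water, but appreciable hydrolysis takes days or longer, and highly charged oligonucleotides of several to about 15 kDa will hardly cross 18 µm of it in minutes. Meaningful loss would require an open defect or uncovered primer, and nothing you describe suggests either. The wells should retain their primers until heating, by which time the oil blocks exchange between them.

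What does cost time is warming the plastic, rupturing the film and dispersing the primers. Trehalose dissolves quickly, and at 61 °C primers diffuse roughly half a millimetre in several minutes, with any convection helping. Amplification can start near the deposit before the whole well is uniform. These steps do not depend on template concentration, so they should add a similar lag to every dilution. Because you are well above the detection limit, random variation in copy number should contribute little scatter.

Expect the chip times to track the ideal ones with a roughly constant delay. As a rough planning figure, allow 5 to 10 extra minutes from the start of heating, depending on your heater and well geometry, so an ideal 15-minute reaction would appear at about 20 to 25 minutes. The primer-free well and susceptible DNA should stay negative, and 60 minutes should be ample. Time to threshold against log input should be approximately linear, with about the ideal slope, shifted several minutes later.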